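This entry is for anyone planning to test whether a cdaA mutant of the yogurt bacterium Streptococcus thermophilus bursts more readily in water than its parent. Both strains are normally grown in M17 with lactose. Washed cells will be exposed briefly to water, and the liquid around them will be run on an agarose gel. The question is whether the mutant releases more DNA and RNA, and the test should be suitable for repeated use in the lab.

Choose the growth medium before adopting the test. In cefuroxime-sensitive, partially defective cdaA mutants of Lactococcus lactis, growth with NaCl reduces later lysis in water, even after washing. That effect is not established in S. thermophilus, so begin with two media. Matching lanes from M17 alone could lead you to dismiss a real defect.

1. Prepare unsalted glucose-yeast extract broth (GY), using 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. This is the medium that exposes the lactococcal defect.
2. Grow mutant and parent in both GY and lactose-M17 at their normal temperature. This step matters most, because each medium needs its own parent for comparison.
3. Collect 1.5 mL from each culture at an OD600 of about 0.5, so that the lanes represent similar amounts of cells.
4. Rinse the pellets with 0.1 M K2HPO4, pH 6.5, plus 10 mM MgSO4, and again with a tenfold dilution. This removes spent medium. Save the rinses, since fragile cells may break early.
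5. Resuspend in 100 µL of pure water and centrifuge within 1 minute. Consistent timing gives every sample the same shock.
6. Run 20 µL of all four supernatants on one gel, so that staining and exposure are shared. Stronger DNA and RNA bands indicate more lysis.
7. If no bands appear, examine the rinses and a deliberately lysed sample. These show whether the material was lost early or the detection failed.
8. Set the medium for future runs by comparing mutant with parent within each pair. If lactose-M17 separates the strains, keep it, as it already does the job. If only GY separates them, grow both strains in GY for this test from then on.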